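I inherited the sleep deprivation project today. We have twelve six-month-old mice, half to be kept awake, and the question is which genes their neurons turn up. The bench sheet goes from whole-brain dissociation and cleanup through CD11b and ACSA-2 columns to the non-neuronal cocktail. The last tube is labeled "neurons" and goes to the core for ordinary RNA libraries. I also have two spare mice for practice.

What actually puts a cell in that tube? It only has to avoid sticking to a column. I could get 90% neurons or better, but I could also get plenty of endothelium or oligodendrocytes, and uneven carryover would pass for a sleep effect.

The spare mice will therefore be my pilot. I'll run RT-qPCR for Cldn5 and Pecam1 against Map2 and Tubb3, plus Olig2, Gfap, Aif1 and the pericyte marker Rgs5. If vessels show up, I'll put 10 µL of CD31 MicroBeads in with the 20 µL of anti-biotin beads, for 12 minutes at 2–8°C. If Olig2 stays high, I'll try anti-O4 beads ahead of the cocktail.

Other labs' experience is inconsistent, so I want my own evidence. I'll treat half a suspension with CD31 beads and see whether Ct(Cldn5) − Ct(Map2) climbs relative to the untreated half.

I can't assume there will be enough material either, since I might get only twenty or thirty thousand cells. If I measure under about 100 ng of RNA, I'll request identical low-input libraries for all twelve.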